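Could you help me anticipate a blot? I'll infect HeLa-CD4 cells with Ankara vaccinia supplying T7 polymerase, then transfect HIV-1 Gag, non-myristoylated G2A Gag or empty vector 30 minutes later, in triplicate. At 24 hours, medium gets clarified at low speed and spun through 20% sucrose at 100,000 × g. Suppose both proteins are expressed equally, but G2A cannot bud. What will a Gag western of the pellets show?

Myristoylated Gag is enough to make virus-like particles, and these will pass through 20% sucrose at 100,000 × g. If this blot nevertheless misled me, with equal expression and a clean empty-vector lane, the likeliest cause would be Gag reaching the pellet without budding. The empty vector cannot reveal that, because it contains no Gag to leak.

Working backwards, vaccinia and transfection could damage cells, releasing G2A in aggregates or small debris that survive the low-speed spin. How much would that take? Wild-type Gag commonly releases very roughly a tenth or more of its total, so a comparable fraction of G2A would need to escape in pelletable form. That requires extensive lysis, since soluble Gag mostly stays above the cushion and dead cells and large fragments are removed by clarification. Ankara is attenuated and replicates poorly in HeLa cells, and at 24 hours I would expect rounding and some death more than wholesale disintegration. A faint background is plausible, but a band rivalling wild type is unlikely.

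I also wonder about vaccinia particles pelleting alongside. Ankara makes few mature progeny in these cells, G2A has no efficient route into them, and vaccinia proteins should not react with a specific Gag antibody. Any cross-reaction would show in the empty-vector lane.

I therefore expect a clear band at about 55 kDa in the wild-type pellets, little or none in the G2A pellets, and none with empty vector, while the two Gag lysates look alike. With Gag alone there is no viral protease, so the product should be uncleaved Pr55 without a mature p24 band. I would read a trace of G2A on a long exposure as background from damaged cells.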